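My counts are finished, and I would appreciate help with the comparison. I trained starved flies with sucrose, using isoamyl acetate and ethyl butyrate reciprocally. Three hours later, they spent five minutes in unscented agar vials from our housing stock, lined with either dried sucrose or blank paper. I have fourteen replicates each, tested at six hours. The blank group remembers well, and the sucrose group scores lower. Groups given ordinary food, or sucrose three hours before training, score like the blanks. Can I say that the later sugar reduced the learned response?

Yes, provided the usual statistical comparison supports the difference. This kind of experiment can mislead when sugar is offered inside the T-maze or together with a novel odor, because memory then stays intact and appears resistant. Your flies received it in unscented housing vials, so that concern does not arise and nothing needs repeating.

For each test, take the number choosing the sugar-paired odor, subtract the number choosing the alternative, and divide by all flies counted. Average each reciprocal pair to obtain your fourteen values per condition. Plot them and inspect their spread. If the assumptions look reasonable, run a one-way ANOVA with Dunnett's comparisons against the blank group, and give the differences with confidence intervals.

Your blanks show that memory survived handling, while the two feeding controls argue against simple satiety. You can therefore write that sucrose re-exposure reduced expression of the odor memory at six hours. Keep the claim to that interval, and avoid saying that the memory was erased, since a trace can remain despite weaker approach.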